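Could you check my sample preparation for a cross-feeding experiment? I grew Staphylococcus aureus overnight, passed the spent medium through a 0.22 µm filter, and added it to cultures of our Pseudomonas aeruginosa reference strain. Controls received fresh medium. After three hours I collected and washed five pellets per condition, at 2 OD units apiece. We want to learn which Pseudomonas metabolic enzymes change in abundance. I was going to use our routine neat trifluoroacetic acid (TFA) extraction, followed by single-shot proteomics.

Your routine extraction fits these samples. The time to worry about TFA is when protein has to come out of S. aureus cells, or out of an organism in which the protocol has never been assessed. Peptide identifications can then fall well short of what bead-beating delivers, although the cells are dead and the protein assay looks fine.

Your filter removed the staphylococci before the experiment began. The pellets therefore consist of P. aeruginosa, where TFA performs about as well as bead-beating, and there is no reason to add a lysis pilot.

1. Give each pellet 50 µL of neat TFA in a fume hood and incubate for 5 minutes at 55 °C.
2. Neutralise with 450 µL of 2 M Tris base.
3. Take equal amounts of protein through your normal reduction, alkylation, digestion and desalting.
4. Inject equal peptide loads, randomising the order of treated and control samples.

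Then compare enzyme abundances between the two conditions with your usual statistics, correcting for multiple testing.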